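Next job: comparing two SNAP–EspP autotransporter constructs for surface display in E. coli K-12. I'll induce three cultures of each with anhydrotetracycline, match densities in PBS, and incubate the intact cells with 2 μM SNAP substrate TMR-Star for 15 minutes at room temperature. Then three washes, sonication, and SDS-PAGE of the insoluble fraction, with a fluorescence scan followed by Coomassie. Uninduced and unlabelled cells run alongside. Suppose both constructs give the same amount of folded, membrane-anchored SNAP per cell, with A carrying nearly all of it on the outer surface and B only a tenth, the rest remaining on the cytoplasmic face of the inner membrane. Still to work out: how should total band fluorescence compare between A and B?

You would get a tenfold difference only if the dye stayed outside, and TMR-Star is a cell-permeable substrate made for labelling intracellular SNAP. B's internal protein is folded and membrane-anchored, so once labelled it survives the washes and joins the surface protein in the insoluble fraction. Neither uninduced nor unlabelled cells would reveal this.

The question is whether entry is fast enough. At a rough rate constant of 100,000 per molar per second, 2 μM dye labels exposed SNAP within tens of seconds, so the surface saturates early and the remaining time only adds internal signal. Dye is unlikely to run out: at a billion cells per mL, you have about a million molecules per cell against perhaps 10,000 SNAP copies. Filling B's internal pool in 900 seconds then takes only about ten molecules per cell per second, and just one per second would double its band. The K-12 outer membrane and efflux pumps do slow rhodamine accumulation, so labelling could be incomplete at high expression, but you cannot count on exclusion that tight. Any dye retained through the washes can also react during sonication.

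I would expect B's total band fluorescence to be much closer to A's than the true 10:1 surface ratio suggests, and about equal if internal labelling finishes. Any shortfall would reflect dye entry as well as display. Use an impermeant substrate such as SNAP-Surface 549, quench with nonfluorescent benzylguanine before lysis, and confirm that a cytoplasmic SNAP control stays dark. A should then be about ten times brighter than B.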